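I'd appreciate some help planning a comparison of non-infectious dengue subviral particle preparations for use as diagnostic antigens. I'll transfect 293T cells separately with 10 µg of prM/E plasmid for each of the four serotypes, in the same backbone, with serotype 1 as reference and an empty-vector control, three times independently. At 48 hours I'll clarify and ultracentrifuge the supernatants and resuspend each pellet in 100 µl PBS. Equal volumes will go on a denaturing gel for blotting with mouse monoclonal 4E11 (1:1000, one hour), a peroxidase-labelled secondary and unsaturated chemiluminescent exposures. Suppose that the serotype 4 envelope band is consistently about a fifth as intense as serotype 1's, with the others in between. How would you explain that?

Let's follow an envelope molecule. It folds with prM in the endoplasmic reticulum, buds into a particle, leaves the cell, waits in warm medium and is pelleted. Serotypes can differ in secretion and recovery, so a real yield difference is possible. But we only see our molecule if it then holds on to 4E11.

On the gel it is unfolded, and on the membrane it only partly recovers. The antibody recognises a disulfide-stabilised site in domain III, so reducing the sample could weaken binding further. That site also differs among serotypes. Although 4E11 recognises all four, it binds serotype 1, against which it was raised, very tightly and serotype 4 far more weakly, by orders of magnitude for the folded domain. During our one-hour incubation, serotype 4 will tend to collect less antibody, and it will lose more in every wash. We need only a fivefold difference in retained antibody to explain the whole result, which is well within reach. Unsaturated exposures and repeat transfections would faithfully reproduce that bias.

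So our likeliest explanation is that 4E11 under-detects serotype 4, and we can't conclude that this preparation contains a fifth as much antigen. Any true yield difference remains unknown. To measure it, we should run dilution series of independently quantified envelope protein from each serotype on the same blot, and read each sample against its own curve. Alternatively, we could use an identical tag on all four constructs, or quantitative mass spectrometry. We should do that before ranking the preparations or adjusting antigen loading.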